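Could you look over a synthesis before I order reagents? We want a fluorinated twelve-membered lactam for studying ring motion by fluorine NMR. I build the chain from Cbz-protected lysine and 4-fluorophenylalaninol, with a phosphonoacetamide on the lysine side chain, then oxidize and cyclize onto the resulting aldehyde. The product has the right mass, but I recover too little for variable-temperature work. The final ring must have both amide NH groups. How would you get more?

Rebuild the precursor with a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. Its position matters most. Resist introducing it through your amino alcohol, because it would then sit beside the aldehyde and could prevent closure entirely, probably through steric hindrance.

1. Treat Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C.
2. Acylate the collected solid with diethylphosphonoacetyl imidazolide (2 equivalents) and sodium carbonate in aqueous dioxane.
3. Attach your unprotected amino alcohol using PyAOP and DIPEA.
4. Oxidize for 90 minutes with Dess–Martin periodinane (1.2 equivalents) in dichloromethane, and wash with thiosulfate and bicarbonate.
5. Feed the aldehyde over two hours into Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, to about 5 mM. Leave it overnight at room temperature.
6. Heat the ring in 9:1 TFA/thioanisole at 50 °C for four hours. This restores the amide NH and also removes Cbz.

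Benzylic side chains generally close well this way, but confirm yours on a small batch by isolated yield, mass and NMR.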